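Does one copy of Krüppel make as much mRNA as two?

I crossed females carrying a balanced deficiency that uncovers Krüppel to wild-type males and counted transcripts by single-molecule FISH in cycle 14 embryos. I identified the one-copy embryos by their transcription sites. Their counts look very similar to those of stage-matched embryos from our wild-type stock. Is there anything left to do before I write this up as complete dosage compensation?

Cross deficiency males to females from your wild-type stock, and base your estimate on those one-copy embryos. They will have the same maternal genotype as your controls.

Your present groups differ in their eggs as well as their Krüppel dose. A deficiency can remove dozens of genes, so check yours for any that act in oogenesis. A mother with half the dose of those genes can lay eggs that raise the expression of even a strictly zygotic gene. Partial compensation can then look complete, however many embryos you count.

Repeat your original cross alongside the new one. For each direction, calculate R, the mean one-copy count divided by the mean two-copy count. The fraction of lost expression recovered is 2R − 1. Bootstrap embryos to get intervals for both ratios and their difference.

If the ratios agree with useful precision, direction matters little. Otherwise, report both and rely on the paternal deficiency. Evidence for this effect is narrow, and your deficiency could shift expression either way or not at all, so treat your result as provisional until you have checked.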